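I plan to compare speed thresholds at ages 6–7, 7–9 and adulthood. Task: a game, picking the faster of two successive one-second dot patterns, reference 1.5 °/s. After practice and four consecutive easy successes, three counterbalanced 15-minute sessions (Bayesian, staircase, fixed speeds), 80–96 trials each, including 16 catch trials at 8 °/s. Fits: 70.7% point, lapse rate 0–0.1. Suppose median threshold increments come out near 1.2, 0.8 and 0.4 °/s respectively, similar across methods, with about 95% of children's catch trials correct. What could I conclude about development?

If I imagine this developmental trend proving wrong, my first suspect is inattention, since guessing inflates thresholds under all three methods. But 95% correct on catch trials implies guessing on about 10% of trials. I estimate that would raise a 70.7% threshold by roughly 10–15% even uncorrected, and the fits allow for lapses. Tripling it would take guessing on about half the trials, giving catch scores near 75%.

What could the catch trials miss? A striking 8 °/s pattern might recapture a drifting child, or children might give up only on hard comparisons. That could contribute, but it would need to be very frequent and selective. I would also expect it to separate the methods, which present different mixes of difficulty, yet they agree.

Successive presentation also requires remembering the first speed. The delay is short, so I doubt memory explains a threefold gap, although this task cannot isolate sensory coding.

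I would conclude that discrimination of slow speeds improves with age and is still immature at 7–9. Weber fractions fall from about 80% to 53% to 27%, a difference too large for lapses plausibly to explain. That conclusion applies at 1.5 °/s, with the smaller step between the child groups depending on its confidence interval.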